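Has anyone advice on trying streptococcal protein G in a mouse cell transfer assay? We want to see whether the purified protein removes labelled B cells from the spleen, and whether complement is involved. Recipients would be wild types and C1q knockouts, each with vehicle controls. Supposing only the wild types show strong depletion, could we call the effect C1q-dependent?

**Best answer:** Check their sera first. With staphylococcal protein A, C1q-deficient mice deplete B cells poorly, but human IgG restores wild-type performance. Protein G also binds antibodies. Whether it shares this behaviour isn't established, but if so, you could mistake an antibody difference for a C1q requirement.

Measure total IgG, subclasses and protein G-binding IgG. If they match, restore or block C1q. If they differ, first try giving both genotypes the same human polyclonal IgG, retaining vehicle and unsupplemented controls. Should depletion equalise, report C1q as dispensable with that IgG present.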